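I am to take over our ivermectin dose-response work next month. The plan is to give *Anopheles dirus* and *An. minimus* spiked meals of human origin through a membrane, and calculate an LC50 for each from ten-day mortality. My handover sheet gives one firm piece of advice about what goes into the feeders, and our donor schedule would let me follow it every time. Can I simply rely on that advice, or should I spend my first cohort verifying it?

The sheet says to feed fresh whole blood, and I can rely on that without a pilot. It is substitutes that need calibrating. Spiked plasma makes ivermectin look weaker against *An. dirus* and stronger against *An. minimus* around their LC50s, while feeding and untreated survival give no warning. Since those errors run opposite ways, neither species can lend the other a correction. Thawed blood is no use either, because few females of either species will take it. I will book a draw for every feeding day and put my first cohort straight into the real assay.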